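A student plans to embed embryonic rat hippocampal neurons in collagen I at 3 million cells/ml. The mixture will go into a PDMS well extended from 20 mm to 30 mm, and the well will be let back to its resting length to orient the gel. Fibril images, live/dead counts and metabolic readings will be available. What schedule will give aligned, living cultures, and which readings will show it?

A live/dead count describes cells at the moment of staining, and it can miss a loss still to come. With this 50% stretch, release after 30 minutes at room temperature leaves most of these neurons staining live at two hours but few surviving to day 3.

The fibril images arise differently. Release reorients short fibrils that have just formed. Before they exist there is little to turn, and release at three minutes aligns poorly. Once they are long, release buckles them. The useful moment therefore comes while the gel is partly liquid, at about five minutes.

That timing also keeps the neurons alive. The long hold might kill through stress passed on by a set gel or through time without medium. Nobody has settled which, but a short hold limits both. The schedule follows.

1. Treat a well 0.35 mm deep in 1 mm PDMS for two hours with 2 mg/ml dopamine hydrochloride in 10 mM Tris, pH 8.5, then rinse and dry it.
2. Extend it at right angles to the intended fibril direction.
3. Fill it with the cells in ice-cold, neutralized 2.5 mg/ml collagen.
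4. Let it back after about five minutes at room temperature.
5. Give it 30 minutes at 37 °C before adding medium.
6. Compare labelled fibrils just before release and after setting. None beforehand means too early, and long buckled ones afterwards mean too late. If adjustment is needed, start with the earliest release that aligns well.
7. Take live/dead counts and metabolic readings on day 3.

Finally, if waiting itself does harm, a control that waited a long time would also lose cells and could conceal the problem. The student should therefore judge the day 3 readings against an unstretched gel given only the five-minute hold.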